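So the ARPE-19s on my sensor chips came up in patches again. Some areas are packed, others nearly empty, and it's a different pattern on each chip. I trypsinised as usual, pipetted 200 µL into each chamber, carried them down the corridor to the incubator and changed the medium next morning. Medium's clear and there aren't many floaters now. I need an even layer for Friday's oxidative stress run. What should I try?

My bet is that the cells are being swirled around on the corridor trip before they attach, which would give a different pattern on each chip. Leave the seeded chips covered and level in the hood for 20 to 30 minutes, then carry them gently on a tray.

Check one under the microscope straight after seeding, after the move and after the medium change. If it only turns patchy after the move, transport is the cause. Otherwise:

- Clumps from the start mean incomplete dissociation. Trypsinise until the cells release freely, pipette to single cells, strain through 40 µm mesh if needed and remix before each chamber.
- Bare areas despite even seeding suggest poor wetting or attachment. Coat with 10 µg/mL fibronectin for an hour, keep the surface wet and check for bubbles.
- Gaps appearing after the medium change mean scouring or drying. Change one chamber at a time, leave a little liquid behind and add warm medium down the wall.

For Friday, I'd coat anyway and seed by Tuesday or Wednesday at about 80,000 to 100,000 cells/cm², with a couple of spares. If time is short, seed about 150,000 cells/cm² on Thursday. Choose chambers with matching confluence and keep the culture age the same, because sparse ARPE-19s are much more sensitive to oxidants than established monolayers.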